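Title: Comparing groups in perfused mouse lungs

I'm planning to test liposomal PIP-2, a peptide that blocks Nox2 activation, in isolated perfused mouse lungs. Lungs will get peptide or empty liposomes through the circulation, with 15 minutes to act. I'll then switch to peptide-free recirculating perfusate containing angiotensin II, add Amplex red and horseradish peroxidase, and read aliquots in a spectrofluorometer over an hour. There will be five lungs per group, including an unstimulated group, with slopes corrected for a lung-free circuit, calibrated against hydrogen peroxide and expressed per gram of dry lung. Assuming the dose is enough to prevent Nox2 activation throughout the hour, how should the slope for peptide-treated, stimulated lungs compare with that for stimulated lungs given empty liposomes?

Angiotensin II activates Nox2 in the pulmonary endothelium. The resulting superoxide dismutates to hydrogen peroxide, which horseradish peroxidase uses to convert Amplex red to fluorescent resorufin in the perfusate. The slope therefore tracks the rate of peroxide release.

Amplex red does not identify where the peroxide came from, so could other sources hide the inhibition? They would have to supply most of the angiotensin-induced rise independently of Nox2, which is unlikely when Nox2 is the main oxidase responding acutely in this vascular bed. Your lung-free correction removes spontaneous dye oxidation. Basal release from mitochondria and other enzymes is shared by the groups and measured in the unstimulated lungs, so it sets a floor without erasing the difference. Switching to peptide-free perfusate does not alter the prediction, given your assumption of sustained inhibition.

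The peptide-treated lungs should have a clearly shallower slope than stimulated lungs given empty liposomes. Expect it to fall close to the unstimulated rate, perhaps slightly above it, but not to zero.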